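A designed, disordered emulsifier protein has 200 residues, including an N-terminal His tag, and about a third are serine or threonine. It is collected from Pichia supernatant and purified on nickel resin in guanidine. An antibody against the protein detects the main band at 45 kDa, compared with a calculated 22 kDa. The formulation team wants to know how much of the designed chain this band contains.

Answering "all of it" could mistake sugar for polypeptide. Proteolysis removes residues, while O-mannosylation slows what remains, so apparent mass equals intact mass, minus losses, plus an unknown shift. That shift can exceed the losses. Nickel capture cannot exclude losses either, because tagless fragments can copurify even in guanidine, probably through native histidine clusters.

Length therefore needs its own measurement. Find the starting residue, s, by Edman degradation. At most 201 − s residues remain, weighing roughly (201 − s) × 110 Da. This is a ceiling until the C-terminus is also confirmed.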